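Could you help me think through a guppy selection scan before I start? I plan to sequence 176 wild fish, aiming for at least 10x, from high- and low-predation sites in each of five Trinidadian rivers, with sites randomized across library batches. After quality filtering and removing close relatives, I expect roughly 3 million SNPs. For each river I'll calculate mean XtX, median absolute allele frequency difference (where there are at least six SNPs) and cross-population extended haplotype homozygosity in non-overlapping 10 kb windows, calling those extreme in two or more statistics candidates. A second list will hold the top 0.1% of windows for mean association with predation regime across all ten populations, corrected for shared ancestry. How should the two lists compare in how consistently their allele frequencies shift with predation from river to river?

Your two lists reward different things. The within-river statistics pick out strong differentiation between one pair of sites, whatever happens elsewhere. The association score rises when the same alleles shift in the same direction with predation across rivers, so consistency is built into it.

I did wonder whether windows with few SNPs could fill the lists by chance. Three million SNPs over roughly 700 Mb gives about 40 per window, and your six-SNP minimum and two-statistic rule offer some protection, although the statistics are correlated and some rivers will be less diverse. Sparse windows would have to dominate the association list to erase the contrast, which seems unlikely. Noise in the river lists would only make them less consistent. Plotting scores against SNP count and applying the same minimum throughout will cover this.

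Drift matters more for interpretation. Upstream low-predation populations are often small and founded by few fish, so some river-specific outliers will be neutral. Likewise, large shifts in two or three rivers can produce a high association score even after ancestry correction. That will probably soften the contrast without reversing it.

I would expect the association list, roughly 70 windows, to show clearly more consistent shifts, though often in only a subset of the five rivers. The within-river candidates should show larger shifts in their own river but weak or mixed shifts elsewhere, with little sharing between rivers and modest overlap with the second list. To compare them, track the same allele at each SNP and plot its signed low-minus-high frequency difference in every river. Because the second list was chosen for agreement, its advantage is not independent evidence of parallel selection. For that, select windows using four rivers and test their direction in the fifth, against background windows matched for SNP count and allele frequency.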